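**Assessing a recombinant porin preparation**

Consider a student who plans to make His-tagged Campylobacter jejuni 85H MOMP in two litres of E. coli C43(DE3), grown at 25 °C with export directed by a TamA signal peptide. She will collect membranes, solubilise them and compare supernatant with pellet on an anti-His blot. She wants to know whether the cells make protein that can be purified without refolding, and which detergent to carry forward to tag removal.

The answer depends chiefly on how the membranes are handled before extraction. Porin protocols conventionally remove the inner membrane with sarkosyl. In native C. jejuni membranes, 30 minutes in 0.1% sarkosyl followed by 1% octyl-POE recovers MOMP successfully. The recombinant protein behaves differently, for reasons that remain unsettled: after sarkosyl, neither octyl-POE, LDAO nor SB3-14 dissolves it. Such a pellet cannot show that the cells made only misfolded protein, because the same expression system yields folded, conducting trimers by direct Elugent extraction.

The student should therefore begin with untreated total membranes. She homogenises them in 20 mM Tris-HCl pH 8.0 and 150 mM NaCl containing either 5% (v/v) Elugent or 1% SB3-14, rotates them overnight at 4 °C, and centrifuges at 100,000 × g for one hour. Equal proportions of supernatant and resuspended pellet go on the blot. Either detergent gives much better recovery than the two-step route.

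Tag removal decides between them. TEV protease works in Elugent, whereas SB3-14 may inactivate it, so she should take the Elugent extract forward to nickel purification.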